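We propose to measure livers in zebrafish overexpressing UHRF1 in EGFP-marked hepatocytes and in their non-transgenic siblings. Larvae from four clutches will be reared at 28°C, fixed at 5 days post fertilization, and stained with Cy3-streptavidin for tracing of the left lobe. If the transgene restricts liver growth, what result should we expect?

The authors outline an organ with a stain that reflects the state of its cells, which can make impaired tissue invisible. Receptor-binding probes can similarly miss impaired T cells in tumours, probably because their receptors are too few or too weak.

For that to bias the areas, the signal must have faded by the time of fixation. UHRF1 livers do lose streptavidin staining by day 7, which exaggerates shrinkage. This proposal, however, samples only day 5, when both groups stain and transgenic areas are similar by streptavidin and EGFP.

Restricted growth should therefore appear as smaller, stained lobes. Proceed with 1:500 Cy3-streptavidin overnight at 4°C in both groups, exclude gut and yolk, and report projected left-lobe area.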